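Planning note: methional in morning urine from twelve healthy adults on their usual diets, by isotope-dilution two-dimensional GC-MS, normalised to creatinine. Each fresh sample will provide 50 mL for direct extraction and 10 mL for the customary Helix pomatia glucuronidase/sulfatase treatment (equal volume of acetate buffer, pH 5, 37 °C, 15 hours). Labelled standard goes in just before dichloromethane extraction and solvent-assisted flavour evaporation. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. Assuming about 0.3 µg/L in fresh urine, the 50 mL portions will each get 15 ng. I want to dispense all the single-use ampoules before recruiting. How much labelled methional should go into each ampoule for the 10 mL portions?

Scaling by volume gives 3 ng, since 10 mL at 0.3 µg/L contains that much and the buffer changes only the concentration. With that spike, my calibration would cover 0.6 to 15 ng, equivalent to 0.06 to 1.5 µg/L in the original urine. But the estimate describes fresh urine, and I need to match what is present after 15 hours with the enzyme.

Methional is volatile and oxidisable, so some could be lost before the standard goes in. That would bias the result, but the loss would have to reach 80% to take a typical sample below range. An increase seems harder to bound. Methional has no hydroxyl group to conjugate, so I wouldn't predict a large glucuronide or sulfate pool. However, Helix pomatia preparations are crude mixtures with side activities, and methional can form from methionine by oxidative deamination and decarboxylation. The preparation could also bring its own methional or precursors.

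Is there enough precursor to matter? Taking urinary methionine as roughly 1 mg/L, a figure from memory, each portion contains about 10 µg. Converting just 0.2% would give about 14 ng of methional, which with the original 3 ng already exceeds my range. I don't know the actual conversion, but I can't exclude one that small, and differences in diet and urine concentration will use up part of the fivefold margin anyway.

Diluting an over-range extract wouldn't help, because the analyte-to-standard ratio would stay the same. Guessing 30 ng would put samples below range if little methional forms. Either mistake would be built into every ampoule.

The risk that 3 ng is too little is substantial enough that I won't dispense these ampoules yet. I'll first run a few fresh urines through the full treatment at 3, 30 and 300 ng of standard, alongside an enzyme-and-buffer blank, then fill the ampoules to match the typical amount found in the treated 10 mL portions.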